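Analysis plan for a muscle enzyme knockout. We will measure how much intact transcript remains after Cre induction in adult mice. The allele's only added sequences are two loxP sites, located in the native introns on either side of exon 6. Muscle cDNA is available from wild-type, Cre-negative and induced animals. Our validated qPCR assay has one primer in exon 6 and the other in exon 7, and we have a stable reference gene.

Use the existing assay and report 100 × 2^(−ΔΔCt) as percent of wild type for each group. Additional junction testing is warranted when an artificial intron splits an exon, because its donor may jump to the next exon and drop coding sequence unnoticed by distant assays. Evidence on that is mixed, so such alleles need individual checks. Here, loxP sites in native introns add no cassette donor and leave the exon whole. Our primers already require the deleted exon, so the standard comparison will proceed unchanged.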